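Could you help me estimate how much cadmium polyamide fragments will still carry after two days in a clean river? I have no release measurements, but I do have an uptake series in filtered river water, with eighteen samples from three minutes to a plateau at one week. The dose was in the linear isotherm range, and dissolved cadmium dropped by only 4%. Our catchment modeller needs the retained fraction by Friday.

Your forecast depends on k, which governs both release and the late approach to equilibrium. Early uptake often includes a surge as diffusion layers develop in the plastic. An exponential forced through zero can therefore look good yet make k up to roughly ten times too large, predicting clean fragments that actually still carry cadmium.

1. Remove (0,0), which would pull the bias back in, and fit q = qe − (qe − q0)exp(−kt). Let the plateau qe and intercept q0 vary.

2. Starting there, fit dq/dt = r0·exp(−t/τ) + k(qe − q)[1 − exp(−t/τ)] by numerical integration from zero loading. Require positive parameters and try several relaxation times τ, guessing q0/τ for the initial rate r0.

3. Adopt the second fit if it cures the early misfit and is stable across guesses. Use the first if the surge ended before your first sample.

4. Estimate the retained fraction as exp(−kt), with t equal to two days.

Send a range if both fits are equally credible. This approach has had little independent testing, so check it by transferring loaded fragments into clean water.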